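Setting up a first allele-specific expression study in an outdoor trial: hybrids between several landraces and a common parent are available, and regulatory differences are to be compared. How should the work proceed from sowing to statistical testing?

I'd grow the hybrids in a randomised complete block design and compare each landrace allele with the common parent's allele in the same plant. Both share a cellular environment, so imbalance points to cis regulation. Sow six blocks with border rows and spare seed, aiming to sequence four to six replicates per cross. Keep the cross direction consistent, and include the parents if you also want to estimate trans effects.

Sequence the common parent to about 20x to 30x. Landraces are heterogeneous, so sequence the actual parent plants or, failing that, the sampled hybrids. Hybrid DNA also confirms parentage and reveals sites that depart from 50:50 for technical reasons.

Sample one tissue at one developmental stage, within about two hours on a dry morning. Ratios can shift even in that window, because two alleles may respond differently to light, temperature or the circadian clock. Work block by block and interleave the landraces or groups being compared, since collecting one after another confounds them with time. Freeze immediately in liquid nitrogen, and record order, time, collector, position and any disease. Take a duplicate sample, since you cannot repeat that day. Spread crosses across extraction and library batches, and order stranded 150 bp paired reads, about 30 to 40 million pairs per plant.

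Align with STAR using WASP filtering to limit reference bias, or use both parental genomes if good assemblies exist. Count each fragment once per gene and haplotype, for example with phASER. Keep genes with at least 20 informative reads in three or more plants per cross, and check that each library's ratios centre near 0.5.

For each gene, fit a beta-binomial model in glmmTMB to landrace and common parent counts, with cross and block as predictors, since a plain binomial test overstates significance. Add collector and a trend in each collector's sampling order (cubic, or linear if samples are few), and compare results with and without this adjustment. Test each cross against 0.5 or its DNA ratio, then test differences between crosses directly, controlling the false discovery rate at 5%. If you compare groups of landraces, make landrace a random effect. Should fits prove unstable, weighted limma on log ratios is a good fallback. Running a few greenhouse seedlings through the whole pipeline first will show how many genes are testable before you commit a season.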